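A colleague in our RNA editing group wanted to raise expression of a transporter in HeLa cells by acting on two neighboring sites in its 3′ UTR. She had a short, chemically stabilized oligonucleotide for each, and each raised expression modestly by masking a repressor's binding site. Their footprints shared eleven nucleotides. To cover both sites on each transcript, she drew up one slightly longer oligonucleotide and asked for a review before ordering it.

Order the single oligonucleotide covering both sites. Such a redesign can be needless with short SNAP-ADAR guides, which appear to bind briefly and leave a lasting edit, allowing overlapping guides to be transfected together. Her reagents work by masking, however, and protect a site only while they sit on it. Two masks cannot pair with the same eleven bases at once, and neither leaves any protection behind. She was right to treat them as competitors. She should compare the new oligonucleotide with each original and a scrambled control, as usual.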